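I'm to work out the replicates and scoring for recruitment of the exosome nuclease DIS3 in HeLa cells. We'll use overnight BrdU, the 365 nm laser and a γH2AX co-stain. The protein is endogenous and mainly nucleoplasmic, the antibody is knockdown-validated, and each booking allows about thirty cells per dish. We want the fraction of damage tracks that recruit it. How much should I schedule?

Antibody specificity is the obvious concern, but the knockdown validation covers that.

Counting visible stripes also assumes that recruitment will show against the protein's resting pattern. That can fail when a bright compartment dominates the image and probably withholds most of the supply. EXOSC10, another exosome nuclease, is undercounted this way unless it is freed from nucleoli by an hour of 40 nM actinomycin D, kept low to spare RNA polymerase II.

But that problem requires a nucleolar hoard, and DIS3 is already in the nucleoplasm. I'll book three ordinary sessions, with no pretreatment beyond BrdU, score 20–30 cells per preparation, and report the percentage of γH2AX stripes containing DIS3.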